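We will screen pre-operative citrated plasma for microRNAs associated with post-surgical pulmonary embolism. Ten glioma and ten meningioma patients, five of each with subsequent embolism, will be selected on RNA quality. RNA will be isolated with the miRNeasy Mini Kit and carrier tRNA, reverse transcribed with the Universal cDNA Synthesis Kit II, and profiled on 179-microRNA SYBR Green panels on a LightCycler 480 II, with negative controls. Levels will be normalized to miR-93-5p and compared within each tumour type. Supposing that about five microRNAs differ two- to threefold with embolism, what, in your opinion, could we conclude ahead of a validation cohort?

My first question is whether recovery, reverse transcription or plate performance could manufacture a difference of this size. Two- to threefold is 1 to 1.6 cycles, whereas technical variation for well-detected microRNAs is roughly a few tenths of a cycle. Carrier tRNA helps recovery, citrate is largely washed away, and plasma RNA is too scarce to saturate the column or enzyme. Losses shared across a sample cancel against miR-93-5p. A bias would have to be both microRNA-specific and aligned with embolism, which seems unlikely if cases and controls are processed together.

I then wonder about the denominator, because blood cells contain miR-93-5p and haemolysis or residual platelets could shift it. A one-cycle group difference would matter, but it would move much of the panel together. Five isolated changes don't fit that well, and comparison with the mean of all detected microRNAs would check it without further experiments.

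The larger quantity is chance. If the between-patient standard deviation is roughly one cycle, five against five gives a standard error of about 0.6 cycles. I would therefore detect a true two- to threefold change at p below 0.05 only about 30 to 60 percent of the time. Meanwhile, testing 179 microRNAs yields up to about nine false positives per tumour type. Even with five real differences, I might find two or three of them among roughly ten hits, and few if any would survive correction for multiple testing.

I would conclude that the screen is a reasonable way to nominate candidates, and that about five such differences amount to a shortlist. They would not yet establish an association or predictive accuracy, and differing lists would not show tumour specificity. I would favour well-detected candidates that hold under both normalizations, then fix the assays and any score before testing them in the validation cohort.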